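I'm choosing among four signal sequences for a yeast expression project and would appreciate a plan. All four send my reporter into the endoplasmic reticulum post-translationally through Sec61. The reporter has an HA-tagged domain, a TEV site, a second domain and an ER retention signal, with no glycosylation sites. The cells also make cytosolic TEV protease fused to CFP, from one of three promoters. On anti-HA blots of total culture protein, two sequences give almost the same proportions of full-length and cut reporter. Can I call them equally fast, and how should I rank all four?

A hasty ranking would mistake a darker full-length band for faster entry when it might only reflect higher expression or heavier loading. Use proportions within each lane, and your blots can answer the question.

Matching proportions can conceal different speeds when protease reaches the destination and continues cutting. That probably happens in peroxisomes, which accept folded cargo with bound partners, and there you would image the location of a released fluorophore. Your reporter passes through Sec61 as an unfolded chain, so any bound protease stays in the cytosol. Proceed with the ordinary analysis.

1. Grow at least three independent cultures per strain to the same density, and use CFP fluorescence to confirm matched protease levels for each promoter.
2. Precipitate whole cultures with trichloroacetic acid and lyse under denaturing conditions. This prevents cutting during extraction and recovers any secreted fragment, since the cut HA domain lacks the retention signal.
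3. Include a strain without protease to identify the intact band and any unrelated breakdown products.
4. Include reporter without a signal sequence. It should be almost entirely cut, confirming that little intact protein survives outside the ER.
5. Measure background-subtracted bands within the detector's linear range, and calculate intact/(intact + cleaved). Check with a short cycloheximide chase that neither species is lost much faster than the other, because unequal turnover would skew this ratio.
6. Choose a promoter that passes the cleavage control and leaves both bands measurable. Nearly complete cutting or nearly complete survival leaves little room to distinguish sequences.
7. Rank all four at that protease level, reporting the mean and spread. A higher intact fraction indicates faster entry.

If your two sequences still agree across the informative protease levels, it is reasonable to call their speeds similar within your measurement error. You can then choose between them on yield or convenience.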